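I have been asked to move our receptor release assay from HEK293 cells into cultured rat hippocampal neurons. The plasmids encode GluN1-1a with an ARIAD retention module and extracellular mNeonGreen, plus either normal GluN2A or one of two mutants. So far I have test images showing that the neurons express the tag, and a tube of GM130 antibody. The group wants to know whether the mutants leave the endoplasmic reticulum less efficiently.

What would success look like for the normal receptor? In HEK293 cells, GluN1/GluN2A gets to the surface within an hour while its GM130 overlap stays level. If neurons behave similarly, Golgi images won't separate a retained mutant from a healthy receptor. I can't assume they do, since support is thin and findings vary between labs, so I need to try both readouts first.

I'll release wild type with 1 µM ligand and sample at 0, 30, 60 and 120 minutes. One set gets GM130 staining, scored as mean green intensity inside the mask over that outside. Its unpermeabilized twin gets anti-mNeonGreen, scored as background-subtracted surface stain over native green. GluN1/GluN3A, which gathers in the HEK293 Golgi by 30 minutes, will be my positive control.

If that control rises and GluN2A stays level yet surfaces, I'll compare mutants by surface staining, at 60 minutes if the pilot supports it. Each needs an unreleased partner and normalization to released wild type. Before blaming export, I'll check internalization by antibody uptake.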